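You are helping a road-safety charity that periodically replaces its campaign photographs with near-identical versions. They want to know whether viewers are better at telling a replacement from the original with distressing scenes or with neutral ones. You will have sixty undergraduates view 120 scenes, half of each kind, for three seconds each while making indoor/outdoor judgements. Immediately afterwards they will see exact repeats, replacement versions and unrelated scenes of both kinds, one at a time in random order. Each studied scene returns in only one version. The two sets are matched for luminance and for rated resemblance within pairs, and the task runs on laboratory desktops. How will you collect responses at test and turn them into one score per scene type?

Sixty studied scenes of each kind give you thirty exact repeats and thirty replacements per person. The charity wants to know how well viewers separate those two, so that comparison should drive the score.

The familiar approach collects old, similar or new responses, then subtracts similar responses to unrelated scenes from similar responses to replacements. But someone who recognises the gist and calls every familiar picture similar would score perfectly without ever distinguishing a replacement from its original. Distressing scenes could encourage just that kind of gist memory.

That viewer would give themselves away, though, by calling exact repeats similar too. Now ask what you would lose with only a same-or-different judgement. A response of different might mean that the viewer remembers the photograph and sees the alteration, or that the picture rings no bell at all. Grading the answer by confidence leaves both meanings at the same end of the scale.

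Those are different outcomes for a campaign, and there is no reason to assume that they occur in the same proportions for both kinds of scene. Matching rated resemblance controls the pictures, but does not control whether the original is retrieved. One category could therefore collect more rejections simply because its replacements seem unrelated. Your design facts cannot tell you whether that would reverse the ranking, so the responses need to keep the two routes apart.

Give viewers three keys, with old for identical, similar for a changed version of a studied scene, and new for unrelated. Within each scene type, subtract the rate of similar responses to unrelated scenes from the rate for replacements, then compare within participants. Use a short practice to fix the meanings, and inspect similar responses to repeats for signs of mere uncertainty. I am reasonably confident in this score.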